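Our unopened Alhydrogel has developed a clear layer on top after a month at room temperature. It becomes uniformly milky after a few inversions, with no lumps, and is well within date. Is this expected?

Yes, that's normal, and it's fine to use. Alhydrogel is a suspension, so it settles and leaves a clear layer on standing. Mix it well just before each withdrawal to keep the aluminium dose consistent. Room temperature storage is fine, but never let it freeze, as that causes irreversible clumping.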